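A flat, vacuole-filled cell from rat fat can stain for O4, a marker of myelin-forming cells, after receiving just the reprogramming factor Sox10. It has not fully converted. Investigators therefore score a more selective protein together with branched shape. In general, a marker can extend beyond its namesake, and a second kind of evidence exposes the difference.

**Worked case**

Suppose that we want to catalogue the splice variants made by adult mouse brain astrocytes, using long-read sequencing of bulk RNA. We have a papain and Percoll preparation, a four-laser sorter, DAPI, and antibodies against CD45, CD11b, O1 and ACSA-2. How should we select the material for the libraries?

Only one reagent here positively identifies the target, so anything else it marks will be pooled under the same name. ACSA-2 stands where O4 stood, and dim events where the flat cells stood. Including them could put other cells' splice variants into the astrocyte catalogue. In this case, though, brightness and light scatter can provide the distinction without a new antibody.

ACSA-2-intermediate events add neuronal as well as endothelial RNA, even among live singlets negative for CD45, CD11b and O1. The poor survival of adult neurons does not prevent this, perhaps because fragments persist. Apply those exclusions, then view high and intermediate gates on forward versus side scatter, using their different profiles to fix the boundary. Collect only the high population. Before making libraries, confirm by qPCR that Snap25 and Pecam1 are strongly depleted relative to unsorted suspension.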